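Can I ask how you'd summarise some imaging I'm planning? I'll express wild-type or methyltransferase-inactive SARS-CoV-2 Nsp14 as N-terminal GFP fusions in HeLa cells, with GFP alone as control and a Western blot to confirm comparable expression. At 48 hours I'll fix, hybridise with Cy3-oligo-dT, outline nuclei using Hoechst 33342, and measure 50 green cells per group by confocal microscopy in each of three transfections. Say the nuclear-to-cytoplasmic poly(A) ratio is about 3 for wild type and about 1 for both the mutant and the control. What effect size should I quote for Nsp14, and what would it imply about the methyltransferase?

I'd quote a roughly threefold increase in the nuclear-to-cytoplasmic poly(A) ratio over GFP alone, and say that the effect depends on an intact methyltransferase active site. Work out the ratio for each transfection and base the confidence interval on those three replicates, since the 50 cells within each aren't independent experiments.

The wild type takes the ratio from about 1 to about 3, while the mutant stays at control level. If the blot shows comparable amounts of full-length protein, poor expression doesn't explain that loss, and essentially the whole effect goes with the catalytic site.

I did wonder about the GFP, as it's a sizeable thing to attach. But GFP alone gives the baseline, and the mutant carries the same tag in the same place and does nothing. For the tag to be responsible, it would have to create a new activity that also happened to need the methyltransferase site, which lies in the C-terminal domain. That seems far-fetched. Tags more usually hinder a protein, and your fusion is plainly active, so I wouldn't let it change the interpretation.

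Your summary could read: “GFP–Nsp14 increased the nuclear-to-cytoplasmic poly(A) RNA ratio about threefold in HeLa cells at 48 hours, whereas the methyltransferase-inactive mutant had no detectable effect, consistent with methyltransferase-dependent inhibition of mRNA export.”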